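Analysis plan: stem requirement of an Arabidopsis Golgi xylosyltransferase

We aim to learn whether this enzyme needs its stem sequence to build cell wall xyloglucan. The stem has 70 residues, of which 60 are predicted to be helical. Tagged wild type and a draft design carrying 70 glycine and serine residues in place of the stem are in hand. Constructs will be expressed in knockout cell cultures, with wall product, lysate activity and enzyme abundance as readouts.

Constructs. We will order linkers of 5, 36 and 70 residues together. The draft design alone would confound sequence with geometry, because a helix spans about 1.5 Å per residue and an extended chain about 3.5 Å. It could fail through excess length, just as the minimal linker could fail by being too short. Our leading candidate is about half the native count, consistent with (1.5 × 60 helical residues ÷ 3.5) + 10 nonhelical residues ≈ 36. This unvalidated estimate matches only maximum reach, so all three will be tested.

Measurements. Lysate activity will be divided by enzyme abundance, including cleaved forms likely to contain the whole catalytic domain, and compared with wild type. Endoplasmic reticulum and Golgi markers will reveal retention.

Decision rule. The conclusion will rest on the best-performing linker. If any length fully restores activity and wall product, we will call the sequence unnecessary for activity under these conditions, whatever the others do. Otherwise, we will test lengths around the best one, single-helix deletions and a soluble stemless enzyme. Stability and assembly will be assessed separately.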